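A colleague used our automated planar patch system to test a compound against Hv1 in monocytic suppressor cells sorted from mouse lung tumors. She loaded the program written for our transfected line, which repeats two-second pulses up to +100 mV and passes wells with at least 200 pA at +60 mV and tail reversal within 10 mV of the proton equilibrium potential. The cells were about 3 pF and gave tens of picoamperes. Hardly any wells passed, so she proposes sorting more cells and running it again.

More cells would meet the same unsuitable filters. Genuine proton currents in this population often stay below 100 pA, and their tails are so small that residual leak drags the apparent reversal toward zero. That happens on a chip just as it does with a pipette. She should drop both filters and reprogram the run.

1. Use strongly buffered solutions of impermeant ions, with internal pH 6.2 and external pH 7.4.
2. From a holding potential of −80 mV, ramp from −60 to +150 mV over two seconds, every 10–15 seconds. This activates the channel strongly with little time at extreme voltages.
3. For every sweep in every well, fit I = aV + b between −60 and −30 mV, check that this stretch is straight and below threshold, and subtract the line from the whole sweep. Even a 2 GΩ seal passes about 70 pA at +145 mV.
4. Average the corrected current near +145 mV over two or three stable sweeps.
5. Exchange the external solution through pH 6.4, 6.2 and 5.7, then return to 7.4. Current should fall and recover, with threshold rising from about −15 mV by roughly 40 mV per unit.
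6. Add compound at pH 7.4, and compare I(drug)/I(baseline) at plateau with vehicle wells of the same recording age.
7. Finish with 200 µM ClGBI, which should remove about three quarters of the current. It washes out slowly and cannot prove identity alone.

A well should pass if leak and baseline are steady, the signal clearly exceeds subtraction error, and the pH response reverses. These rules are reasoned suggestions, so a pilot chip should set the cutoffs and show whether long pulses really damage seals.

Her transfected line remains useful for checking by reversal whether the compound alters internal pH, although that evidence is indirect. Steps in that line can also reveal slowed or shifted gating, which resembles block on a ramp.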